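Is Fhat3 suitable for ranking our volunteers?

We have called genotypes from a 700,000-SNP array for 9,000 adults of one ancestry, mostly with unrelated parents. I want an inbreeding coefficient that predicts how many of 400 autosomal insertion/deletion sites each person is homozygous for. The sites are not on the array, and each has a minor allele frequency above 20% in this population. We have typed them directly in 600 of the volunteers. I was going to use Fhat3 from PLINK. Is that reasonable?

Yes, go ahead with Fhat3, also known as F_UNI.

It can mislead when you estimate inbreeding depression in a trait driven by rare recessive variants. Those variants become homozygous mainly within long stretches inherited twice from one ancestor, and chance matches at common SNPs merely dilute the signal. For that job you would use F_ROH, the share of the genome in runs of homozygosity above 1.5 Mb, because F_UNI retains only about var(F_ROH)/var(F_UNI) of its slope.

Your sites all have minor allele frequencies above 20%. Homozygosity at common variants is the very thing you want to predict, including the part outside long runs, and F_UNI is better at that.

Apply your normal quality filters to the autosomal calls and run `--ibc` on the whole cohort. In the directly typed volunteers, regress the homozygous count on Fhat3, then apply that equation to everyone else.

Comparisons of these coefficients do not all agree, so check the predictions by cross-validation. Any genome-wide summary will leave plenty of individual scatter over just 400 sites.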